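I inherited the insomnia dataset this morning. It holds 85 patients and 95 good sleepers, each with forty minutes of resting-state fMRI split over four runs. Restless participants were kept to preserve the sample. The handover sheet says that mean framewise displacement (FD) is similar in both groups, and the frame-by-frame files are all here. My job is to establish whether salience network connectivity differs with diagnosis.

All that sheet tells me is that average displacement was similar. My patients might fidget continuously while controls doze and startle, and those patterns could affect connectivity differently.

So I need to describe whole traces. For size and spikiness, I'll take the mean, median, standard deviation, skewness, log maximum, and a gamma fit's shape and log scale. For rhythm, I'll use wavelets to get the share of variance at 0.01–0.08 Hz and log(variance above 0.08 Hz / variance at 0.005–0.01 Hz). For persistence, wfbmesti gives me three Hurst estimates.

After averaging over runs and z-scoring across people, I'll run principal component analysis and see whether diagnosis relates to any score or feature. I mustn't stop at overall magnitude, which probably holds only half the variance.

How many components should I covary? Five is a tentative start. I'll regress them out of connectivity and keep adding more while permutation-tested partial least squares still predicts the leftovers from my features.

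I'll present that model beside the mean-FD version. Even if the diagnosis effect holds, I won't have excluded breathing.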